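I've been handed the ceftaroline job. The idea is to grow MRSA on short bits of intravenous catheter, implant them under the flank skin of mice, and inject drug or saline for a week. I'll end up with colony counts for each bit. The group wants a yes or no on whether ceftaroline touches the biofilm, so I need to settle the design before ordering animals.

First I must split half the pieces lengthwise, before inoculation, and implant those lumen down, with intact ones in separate pockets of the same mice. Otherwise I couldn't trust a "no." Vancomycin sometimes fails on intact pieces yet works on split ones, perhaps because little drug enters a plugged tube. I'll pilot this twice, including a reference drug, and compare each form's log10 drop from saline. No drop anywhere sends me to dose, susceptibility and tolerance. Matching drops mean I keep intact pieces. If split ones do clearly better, I'll use them.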